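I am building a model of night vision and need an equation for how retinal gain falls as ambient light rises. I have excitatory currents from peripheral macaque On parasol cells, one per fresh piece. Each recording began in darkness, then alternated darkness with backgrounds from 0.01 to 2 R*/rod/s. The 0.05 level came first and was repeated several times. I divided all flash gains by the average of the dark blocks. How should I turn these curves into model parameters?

Redo the normalization before fitting, because your model would inherit a biased denominator. In these cells, weak dark responses are suppressed by a nonlinearity that seems to relax after light exposure, even without appreciable bleaching. Averaging in later dark blocks can inflate dark gain and push every normalized value down.

1. Recover raw gains by dividing baseline-subtracted responses by flash strength.
2. Use the repeats at 0.05 R*/rod/s, where weak responses are linear, to assess stability. Remove periods with lasting shifts beyond trial-to-trial uncertainty.
3. Express the retained gains relative to that level.
4. Fit each cell's background data with G = Gmax/(1 + I/I0), where I is the background and I0 halves the gain. Let Gmax vary, since dark gain sits a little below the peak. Expect I0 of roughly 0.08 R*/rod/s.

Give your model the factor 1/(1 + I/I0). If it also needs total darkness, take that separately from the opening block and state the flash strength. Evidence for this description comes from few cells in isolated retina, so test your predictions across your fitted range of I0.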